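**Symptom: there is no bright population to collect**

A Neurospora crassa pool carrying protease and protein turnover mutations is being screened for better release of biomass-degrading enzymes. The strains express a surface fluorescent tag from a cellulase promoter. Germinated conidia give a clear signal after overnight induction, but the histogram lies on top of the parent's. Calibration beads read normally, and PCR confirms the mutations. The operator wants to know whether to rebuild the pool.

**Possible cause:** The cells may be too young. Protein turnover probably has little influence on yield until enzyme export is well under way. Tightening the gate on overlapping populations would mostly select noise.

**Remedy:** Keep the pool and examine it later in production.

1. Pregrow pool and parent on glucose, then induce on cellulose until secreted activity increases strongly. Begin with about 72 hours.
2. Convert the hyphae to protoplasts with lysing enzymes in stabilized buffer. Wall digestion need not erase a surface tag's signal, but inspect a sample to be sure.
3. Strain out debris and run at low pressure in roughly 1 M sorbitol.
4. If a tail extends past the parent, sort it into glucose medium with sorbitol, filling about three wells per clone wanted. Otherwise, extend the induction.

**Verification:** This remedy rests on limited Trichoderma reesei experience and may not transfer. Brightness alone does not demonstrate secretion, so assay culture supernatants, normalize to mycelial protein and include both random clones and a parent with matching markers.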